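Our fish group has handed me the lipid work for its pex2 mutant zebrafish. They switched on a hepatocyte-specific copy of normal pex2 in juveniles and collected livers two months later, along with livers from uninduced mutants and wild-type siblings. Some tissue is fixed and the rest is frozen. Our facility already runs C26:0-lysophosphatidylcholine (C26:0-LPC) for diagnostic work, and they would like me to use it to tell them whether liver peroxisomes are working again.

Only hepatocytes were rescued, so that assay alone could make success look like failure. C26:0-LPC has its own turnover and may arrive from mutant tissues. It can stay high in corrected mouse liver while total C26:0 normalizes. Whether fish behave similarly is something I must check.

I will split each homogenate between LPC and hydrolyzed total fatty acids, then calculate (uninduced − induced) / (uninduced − wild type) wherever the controls differ. If total C26:0 and histology recover, flat LPC does not overturn rescue. If they stay abnormal too, I will question the induction.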